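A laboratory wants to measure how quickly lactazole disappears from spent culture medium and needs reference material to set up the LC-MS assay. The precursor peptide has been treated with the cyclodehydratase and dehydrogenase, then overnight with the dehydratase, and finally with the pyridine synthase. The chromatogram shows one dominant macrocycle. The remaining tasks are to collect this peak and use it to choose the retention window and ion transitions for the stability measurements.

Remake the reference with every enzyme present from the outset, and establish its identity before choosing transitions. The dominant peak from the staged preparation is probably Dha4-lactazole, which is 18 Da lighter than the intended analyte. An assay tuned to it would follow the wrong molecule.

A dominant peak is misleading here because finished azoles do not protect the remaining serines. Left to work without the pyridine synthase, the dehydratase converts all five, although native lactazole requires only four. Ring closure probably spares the fifth by capturing the intermediate first. Merely combining the last two stages overcorrects, leaving a product mainly 18 Da too heavy.

Incubate the precursor overnight at 25 °C with 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP. For both batches, extract the doubly charged ions at m/z 692.20 (light), 701.20 (native) and 710.21 (heavy), using windows of about 0.1. Accept the new reference once its retention time and fragmentation match authentic lactazole, and build the stability assay on those properties.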